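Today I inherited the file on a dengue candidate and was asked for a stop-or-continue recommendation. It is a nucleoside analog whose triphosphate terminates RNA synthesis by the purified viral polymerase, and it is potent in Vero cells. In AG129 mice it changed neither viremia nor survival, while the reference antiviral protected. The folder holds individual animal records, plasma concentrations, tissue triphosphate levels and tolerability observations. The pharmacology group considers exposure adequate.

My first question is whether this mouse could have shown the drug working. AG129 mice lack type I and II interferon receptors, which matters when a compound acts through the host and might need that signaling. This one stops the viral polymerase directly. Its potency in Vero cells, which make no type I interferon, fits with that. I therefore have no reason to delay for a comparison of knockout and wild-type cells, and I will assess the file in the normal way.

1. I will check the conduct of the experiment, including randomization, dosing times, exclusions and consistent humane endpoints. Protection by the reference drug already tells me that the model can respond to an antiviral.

2. I will verify the exposure claim. For a nucleoside, the active triphosphate in relevant tissues matters more than parent drug in plasma, so I want its trough level set against the level needed for inhibition in cells. This is the check most likely to change my answer.

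3. I will estimate the difference from vehicle in log10 viremia, with a confidence interval, and see whether it excludes the reduction the project required.

4. I will plot Kaplan-Meier curves, run a log-rank test, and report the hazard ratio with its interval. I will not treat a small shift in the median as benefit or harm by itself.

5. I will read the weights and clinical observations for toxicity, and see whether there was any practical room for a higher dose.

If exposure holds up and the intervals exclude a worthwhile effect, I will recommend stopping. If the intervals are too wide, I will say that the experiment was too imprecise to decide. As the file stands, it looks like a fair test that the compound failed, and I expect to write a no-go.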